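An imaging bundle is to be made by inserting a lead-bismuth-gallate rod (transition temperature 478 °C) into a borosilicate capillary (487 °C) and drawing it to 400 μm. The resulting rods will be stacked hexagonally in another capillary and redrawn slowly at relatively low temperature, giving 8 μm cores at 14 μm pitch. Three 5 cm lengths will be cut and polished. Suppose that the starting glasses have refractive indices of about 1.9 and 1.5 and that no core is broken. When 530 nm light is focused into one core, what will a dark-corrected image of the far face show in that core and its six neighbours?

Let's sketch two 8 μm cores with 6 μm of cladding between them. Indices of 1.9 and 1.5 give a numerical aperture of about 1.17 and a V number near 55 at 530 nm, so each core is strongly guiding and highly multimode. For well-guided modes, the field outside decays over roughly 0.1 μm, leaving negligible coupling across that gap over 5 cm.

Could the glasses interdiffuse during drawing? Somewhat, especially in a slow draw, but we would need mixing over micrometres to spoil the isolation. Their similar transition temperatures favour drawing while both remain viscous, and the heavy ions responsible for the high index move slowly. Any layer from the first draw is also thinned in the second. We would expect a submicrometre graded edge, which still guides well.

Polishing defects or an overfilled launch could put light into the cladding, but a centred focus should leave only a faint, diffuse background.

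So we should see one bright core about 8 μm across, probably speckled if we use a laser, with its six neighbours at or close to background. All three lengths should behave alike, with high contrast and no appreciable ring of lit neighbours.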